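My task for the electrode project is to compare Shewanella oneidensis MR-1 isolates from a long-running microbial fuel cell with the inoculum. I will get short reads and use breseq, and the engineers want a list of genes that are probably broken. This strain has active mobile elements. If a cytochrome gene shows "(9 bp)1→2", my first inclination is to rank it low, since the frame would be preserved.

That ranking assumes nine bases are all the gene gained. Many insertion sequences duplicate a target of about that length, and in Halobacterium breseq can list just the duplication for an insertion of a kilobase or more. Whether my Shewanella analysis shares that behavior is unsettled. With active elements around, though, I should start from probable insertion for any new duplication of target-site length. Slippage would give the same entry, so I need evidence beyond the table.

The reads cost me nothing more. After subtracting the inoculum's calls, I will search the clipped ends on both sides of the site against MR-1's insertion sequences. For an insertion, I expect matches to opposite ends of one element. Reads containing both copies and both unique flanks would establish a tandem duplication instead. Anything unclear gets PCR from the flanks, a gel against the predicted length, and Sanger sequencing to identify the insert.

I will put the cytochrome gene on the probably broken list, and move it down only if reads or the PCR product show adjacent copies.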